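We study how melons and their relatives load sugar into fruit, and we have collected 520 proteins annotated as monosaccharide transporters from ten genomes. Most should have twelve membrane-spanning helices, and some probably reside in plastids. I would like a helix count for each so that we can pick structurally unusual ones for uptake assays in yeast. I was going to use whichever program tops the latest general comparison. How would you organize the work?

Choose your software by how it handles sugar transporters. General comparisons strip out similar sequences, but your set is full of them. If the winning program merges two helices in one transporter, it may do so across a whole clade and fill your assay list with ordinary proteins. Accuracy within a family can be tens of points below the published figure, even for tools that use profiles.

1. Read the available curated records to identify nonmembers and estimate how many entries should have twelve helices.
2. Trim plastid transit peptides and any signal peptides. Where you remove a signal peptide, require the new N-terminus to be non-cytosolic.
3. Run several predictors built on different algorithms. For each large subfamily, record the fraction of well-characterized members that each gets right. Give this step the most care.
4. Import experimental topology from a homolog only if identity exceeds 40%, it has over 80% of the query's length, and the alignment includes all helices.
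5. Give each predictor its per-protein accuracy, from 0 to 1, as a weight, and give experimental evidence about 20. At every residue, add the weights behind each label and divide by the total. Supply these values as constraints to a topology hidden Markov model, and count the helices in its best path.
6. Average the posterior probabilities of the labels on that path to obtain a reliability. Begin with a cutoff near 0.85 and adjust it using your known transporters.
7. Examine proteins with low reliability, conflicting votes or a count other than twelve, looking at their alignments and gene models. Only unusual counts that survive should go into yeast.

The evidence for this advice comes from GPCRs and older software, and laboratories do not all see the same pattern. Your transporters may be easier or harder, which you will learn in step 3.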